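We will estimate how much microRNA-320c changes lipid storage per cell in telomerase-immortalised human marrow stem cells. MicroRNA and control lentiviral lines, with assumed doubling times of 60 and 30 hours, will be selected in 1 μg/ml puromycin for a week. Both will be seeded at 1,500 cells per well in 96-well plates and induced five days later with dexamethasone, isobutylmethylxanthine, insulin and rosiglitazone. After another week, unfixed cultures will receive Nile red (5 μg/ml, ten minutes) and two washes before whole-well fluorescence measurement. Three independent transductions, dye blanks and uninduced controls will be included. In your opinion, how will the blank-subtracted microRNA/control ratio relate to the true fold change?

Let's follow the signal from the cells to the plate reader. Whole-well fluorescence is roughly lipid per cell multiplied by the number of cells remaining, so our ratio gives the per-cell change only if both wells finish with similar numbers.

We seed 1,500 cells each and wait 120 hours. The controls can double four times, to 24,000, while the microRNA cells double twice, to 6,000. A well of about 0.32 cm² holds roughly 10,000–25,000 of these cells, so crowding may trim the controls, but we still expect a two- to fourfold gap at induction. Could the slow line catch up during the next week? It would need up to two more doublings, and adipogenic medium generally curbs proliferation, so we cannot count on that.

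Next the cells make lipid, and here density matters again. Confluence favours adipogenesis, so we are inducing nearly confluent controls alongside sparse microRNA cells. That probably lowers storage in the microRNA wells for a reason separate from any direct action on differentiation.

Finally we stain and wash. Nile red also enters membranes, and some fragile, lipid-rich cells may wash away. These effects would tend to compress a real difference, but after only a week of induction they are probably smaller than the cell-number gap. Dye blanks remove cell-free background, and uninduced wells estimate basal staining, but neither tells us how many cells remain in the induced wells.

We should therefore expect the ratio to underestimate the true per-cell fold change, by roughly two- to fourfold if the gap persists. A true doubling could read as 0.5–1.0, appearing as inhibition or no effect. We should adjust seeding so both lines reach the same confluence at induction, then divide Nile red fluorescence by a Hoechst nuclear count in the same washed wells, or image droplet content per cell.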